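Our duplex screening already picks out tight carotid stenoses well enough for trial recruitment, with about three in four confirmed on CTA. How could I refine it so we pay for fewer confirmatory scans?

I'd add a second criterion to peak systolic velocity (PSV), chosen from the patients who already have both tests. The possible saving is modest: you now buy about 133 CTAs per 100 confirmed cases, and reaching 85% confirmation would make that 118.

- Plot PSV, end diastolic velocity and the ICA/CCA ratio for confirmed and rejected cases. For a 70% target, try requiring a ratio above 4 or an end diastolic velocity above 100 cm/s as well as PSV above 230 cm/s.
- If the failures cluster just above your cutoff, try raising it in steps of about 25 cm/s, counting scans saved and eligible patients lost.
- Compare total lesion length on your existing CTAs. From about 7 mm, longer lesions tend to give faster jets for the same lumen area, though this may not hold everywhere. If your rejected cases are longer, try a higher cutoff for long lesions, first checking that duplex lengths agree with CTA.
- Have a senior sonographer review or repeat borderline studies before booking CTA, checking angle correction and looking for severe contralateral disease, which inflates velocity.
- Ask whether a recent clinical CTA or MRA already exists and would satisfy the protocol.

Test the new rule on the next 40 or 50 referrals while still scanning them all, as it will look best on the data used to choose it. Keep suspected near-occlusions and clinically indicated scans exempt.

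If CTA is required at baseline anyway, only the failed screens can be saved. Where recruits are scarce, losing a few can cost more than those scans, and I'd keep your present rule.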